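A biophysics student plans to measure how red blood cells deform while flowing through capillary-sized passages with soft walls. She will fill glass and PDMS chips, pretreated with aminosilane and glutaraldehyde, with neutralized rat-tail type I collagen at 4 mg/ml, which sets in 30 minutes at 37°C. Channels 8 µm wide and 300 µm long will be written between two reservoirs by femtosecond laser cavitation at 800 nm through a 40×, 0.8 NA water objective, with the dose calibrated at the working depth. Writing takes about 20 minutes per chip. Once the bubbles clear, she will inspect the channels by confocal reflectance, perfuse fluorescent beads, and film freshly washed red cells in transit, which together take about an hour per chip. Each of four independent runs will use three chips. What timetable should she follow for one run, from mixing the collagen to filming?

Adding up the stated times suggests a single day. The collagen sets in half an hour, three chips take an hour to write, and inspection and filming take three more. That comes to four and a half hours, plus handling and bubble clearance.

This sum treats a gel that has set as a gel that is ready for writing. Setting means that enough fibrils have joined to form a continuous network, but the network can go on strengthening afterwards. The distinction matters because cavitation makes a channel largely by pushing collagen aside. The width left behind depends on how the network yields to the bubble and how far it recoils. In an 8 µm passage, a change of one or two micrometres greatly alters how a red cell deforms.

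Consider what happens if she writes immediately. Her chips begin writing at 30, 50 and 70 minutes old, so the last is more than twice the age of the first. The same dose could give different widths, or channels that close, and wall stiffness might still be drifting during filming. Nothing given tells us that this collagen has stopped changing by then. After a night of incubation, the same 40 minute spread should matter very little.

Other worries have less bearing on the schedule. The aminosilane and glutaraldehyde should anchor the gel against detachment, and the beads will reveal blocked channels. Calibration at the working depth accounts for optical losses, although it transfers reliably only to gels of similar age. The red cells need not suffer from any delay, since she can wash them just before use.

She should therefore spread each run over two days. At about 14:00 on the first, she mixes the collagen, fills all three chips and sets them for 30 minutes at 37°C. She then fills the reservoirs with buffer and keeps the chips humidified at 37°C overnight. The next day she writes from 09:00 to 10:00, washes the cells while the bubbles clear, and inspects and films from roughly 11:00 to 14:00.

Overnight is a reasonable margin rather than a known minimum, but it is likely to be more reproducible than writing at once. Her one precaution should be to confirm beforehand, in a gel of that age, that her dose gives channels that hold at 8 µm for five hours.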